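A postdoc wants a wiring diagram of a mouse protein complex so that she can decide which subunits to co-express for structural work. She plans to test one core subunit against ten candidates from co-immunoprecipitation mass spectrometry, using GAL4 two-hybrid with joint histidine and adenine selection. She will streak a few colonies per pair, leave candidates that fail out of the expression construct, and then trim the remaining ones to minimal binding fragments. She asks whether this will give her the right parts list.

Test about 100 colonies individually before dropping any candidate that matters. Under this selection, proteins that really bind can activate the reporters in a small minority of colonies. For the fly pair BEAF-32B and Pbro it is about 5–10%, and some of her mouse pairs could be similar. With a responding fraction p, all n colonies fail with probability (1 − p)^n. Six colonies miss a 10% response about half the time, and it takes 59 to have a 95% chance of catching a 5% response. Her plan could therefore discard a subunit that directly contacts the core.

She should proceed in this order.

1. Use the small streaks to accept pairs in which nearly every colony responds and the controls are clean. Treat the others as undecided.

2. For each undecided pair, patch about 100 colonies onto reporter plates. Add equal numbers of bait with empty prey vector and prey with empty bait vector. Never mix colonies, because a mixture hides how many responded.

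3. Compare the pair with each control by Fisher's exact test. Patch more if a small excess falls short of significance.

4. Where a minority responds above background, a reasonable opening move for the trimming series is to measure that share for every fragment. Transfer 50–100 colonies per pair from medium without tryptophan and leucine to medium that also omits histidine and adenine and contains X-α-Gal. Count patches that both grow and turn blue.

5. Confirm rare positives with a new transformation and a second method, such as a pull-down of bacterially expressed proteins. Do not rank binding strength by the percentages.

6. Record pairs with no responders as "not detected", with a 95% upper bound of about 3/n, or 3% for 100 colonies.

She should keep every undecided candidate on the parts list until its count is in, and design the expression construct afterwards.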